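A microbiologist expects a mutated small RNA to work again once its target carries the matching change. But I read that the same bases can pair at two sites. The mutation breaks both, the repair mends one, and a true interaction is dismissed.

Similarly, shortening a 14-3-3 binding motif by one residue both weakens binding and hampers the phosphorylation that binding needs. Cell assays lump these together, exaggerating the affinity loss. Each edit does double damage.

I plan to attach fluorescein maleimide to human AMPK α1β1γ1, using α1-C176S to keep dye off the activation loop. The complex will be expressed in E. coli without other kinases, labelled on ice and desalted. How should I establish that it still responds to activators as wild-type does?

My swap is also meant to do one thing, and whatever else relies on that residue could fail unnoticed. Beyond losing a dye site, C176S loses the roughly 60% β1-Ser108 autophosphorylation that wild-type gains in bacteria, for reasons still unknown. As with the shortened motif, a missing phosphate should weaken the response, here to A-769662 alone. I might wrongly blame the dye.

The mutant remains activatable, so my repair needs no second mutation. I'll treat both proteins with CaMKK2 and MgATP until pThr172 and pSer108 plateau, and confirm occupancy by mass spectrometry. Then I'll compare wild-type with labelled and unlabelled mutant, testing AMP and A-769662 separately.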